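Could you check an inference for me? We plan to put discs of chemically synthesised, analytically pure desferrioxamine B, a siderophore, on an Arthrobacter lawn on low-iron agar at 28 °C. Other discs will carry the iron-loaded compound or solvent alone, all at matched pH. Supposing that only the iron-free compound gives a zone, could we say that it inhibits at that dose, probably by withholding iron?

Solvent toxicity is the obvious objection, and your solvent disc would dispose of it.

Your design does resemble a riskier one, in which you switch something off and credit it with everything that disappears. That fails when the switch controls a second function, as when replacing aromatic residues in the protein TDP43 removes both droplet formation and a separate contribution to RNA splicing. In living Pseudomonas putida, shutting down siderophore synthesis by deletion or added iron can similarly remove another antimicrobial, so naming the inhibitor takes purified material.

For that confusion to arise, there must be a producer with other products to lose. Your discs hold one synthetic compound, with no biosynthetic pathway for iron to repress. Go ahead as planned, and on that result report that desferrioxamine inhibits at the tested dose, with the effect of iron loading supporting sequestration.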